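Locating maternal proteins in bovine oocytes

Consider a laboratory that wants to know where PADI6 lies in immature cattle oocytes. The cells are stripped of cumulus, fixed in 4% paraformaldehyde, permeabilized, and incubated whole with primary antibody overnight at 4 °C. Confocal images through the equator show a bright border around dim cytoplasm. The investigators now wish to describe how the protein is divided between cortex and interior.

First establish whether the schedule created the border. In paraformaldehyde-fixed mouse oocytes, cytoplasmic lattice proteins such as PADI6 develop a false cortical ring during overnight staining, or even during an overnight wait in buffer beforehand. Allowing more time for penetration therefore backfires.

Process fresh cells in one day. Fix for 30 minutes in 4% paraformaldehyde, wash, and permeabilize for 30 minutes in 0.5% Triton X-100. Give three five-minute washes in PBS with 1% BSA and 0.5% normal serum. Apply primary and then secondary antibody for one hour each at room temperature, washing after each, and mount.

The evidence is limited, laboratories report mixed results, and cattle oocytes may tolerate or need longer incubations. Test the timing by holding part of the batch in buffer overnight before identical staining. On unsaturated equatorial images, divide mean cortical intensity by mean interior intensity, excluding the nucleus. A ratio that rises with waiting indicates an artifact. Accept cortical enrichment only after confirming it in sections, where antibody meets the interior directly.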